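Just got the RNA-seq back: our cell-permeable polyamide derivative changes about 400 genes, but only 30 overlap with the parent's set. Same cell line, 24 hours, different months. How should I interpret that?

My best bet is that batch differences and significance cutoffs explain much of the poor overlap. The derivative may act differently, but with compound and month confounded, these lists can't establish that.

Start by processing both datasets through one pipeline, each against its own vehicle controls. Plot the log2 fold changes against each other for all well-expressed genes, and use GSEA to see where the parent's up and down sets fall in the derivative's ranking. I'd consider these explanations, in order:

- The cutoffs are hiding a shared response. Fold changes will correlate even where only one experiment reaches significance, so compare effect sizes. Check the denominator too, since 30 of 50 parent genes would be substantial agreement.
- The cultures or library preparations differed. Compare the two vehicle groups, along with passage, confluence, serum lot and library method. Large differences call for a rerun, because batch correction can't reliably rescue this design.
- Better uptake has raised the effective dose. Expect the parent's genes to move further in the same direction, often alongside p53, stress or cell cycle signatures. Lower the dose and sample earlier.
- The modification changed binding preference or localization. This becomes likely if each compound gives a reproducible but distinct response. Compare them by DNA melting or footprinting on match and mismatch sites.

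The quickest bench check is qPCR on about a dozen shared, parent-only and derivative-only genes, with both compounds tested on the same day. Confirm stock concentrations by UV first, since polyamides can aggregate or precipitate.

If the differences persist, sequence vehicle, parent and derivative together, with at least three biological replicates at 6 and 24 hours. Choose nontoxic doses giving similar effects on a known target gene, and test derivative against parent directly. A mismatch polyamide carrying the same permeability modification is the most useful extra control, because any genes it also changes probably aren't responding to your intended binding site.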